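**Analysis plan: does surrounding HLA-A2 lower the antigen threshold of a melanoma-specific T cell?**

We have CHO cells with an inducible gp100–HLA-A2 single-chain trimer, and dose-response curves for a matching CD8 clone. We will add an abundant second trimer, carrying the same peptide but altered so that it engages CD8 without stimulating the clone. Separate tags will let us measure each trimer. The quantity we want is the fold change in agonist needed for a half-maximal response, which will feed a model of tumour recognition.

A hasty estimate could credit CD8 with a shift caused by direct recognition of the second trimer. If that trimer carried the published hotspot mutation K66A, it might remain a weak agonist, and an abundant weak agonist can activate T cells. K66A can also reduce surface expression despite the peptide tether, which could shrink a real effect. The model would inherit an error of unknown direction, so validation comes first.

1. We will build the second trimer with V152E, using mature heavy-chain numbering. This change can silence receptors that tolerate other helix substitutions. Its support covers only two specificities, so we will screen alternatives alongside it if resources allow.
2. We will transiently express each gp100 mutant alone and coculture with the clone for about three hours. CD107a, IFN-γ and TNF must all equal the background with untransfected cells.
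3. We will confirm silence in stable clones matched to high-expressing wild type, at or above the density planned for the main experiment. Any residual response disqualifies the construct. If we check display with a TCR-like antibody, an irrelevant-peptide trimer will control for cross-reactivity.
4. We will verify CD8 function by putting the mutation in a nonstimulatory trimer, which should enhance the response to a little coexpressed agonist. D227K/T228A cannot serve as the silent construct, because it loses CD8 binding while remaining recognisable.
5. We will then titrate the agonist with and without the validated mutant, fitting response against measured surface agonist.
6. We will calculate the fold change as the half-maximal agonist level without the mutant divided by that with it. Confidence intervals will come from log ratios across independent experiments, and a ratio above one will indicate enhancement.

The model will describe the mutant as nonstimulatory on its own. It will not assume zero TCR affinity or unchanged peptide conformation, since activation assays establish neither.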